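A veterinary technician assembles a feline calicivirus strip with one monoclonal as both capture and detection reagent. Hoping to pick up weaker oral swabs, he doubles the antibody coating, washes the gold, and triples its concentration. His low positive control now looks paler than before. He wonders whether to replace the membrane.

**1. What else could explain the paler line?**

Either increase may let detector cover the epitopes needed for capture, even with washed gold and multivalent virus.

**2. What should he do?**

He should cross 0.5–2 times the minimum salt-stable loading with OD 0.5–8 at one volume, running duplicate weak positives and blanks. He keeps the strongest stable combination with clean blanks.

**3. Is less always better?**

No. Some strips favor OD 0.5, while others improve until background limits them at OD 4–6. Labs' findings conflict, so he must test both directions.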